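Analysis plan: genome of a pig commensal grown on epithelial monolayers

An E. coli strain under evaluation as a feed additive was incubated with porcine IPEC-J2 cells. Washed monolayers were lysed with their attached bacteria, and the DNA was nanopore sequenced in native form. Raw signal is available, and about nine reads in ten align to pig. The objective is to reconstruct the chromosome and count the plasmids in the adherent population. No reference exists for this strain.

Assembly input must meet two conditions: it must fail to align to pig, and it must carry Dam adenine methylation, which mammals lack. The first condition alone admits unplaced porcine repeats, which exaggerate depth, fragment contigs and can inflate the plasmid count.

Signal will be basecalled for 6-methyladenine with MM and ML tags retained, then aligned to the most complete pig genome, including mitochondria. Dam motifs will be identified directly in each read. Sites will be classed as methylated above probability 0.8 and unmethylated below 0.2. Reads will provisionally qualify with three or more classed sites, of which half or more are methylated. The final cutoff will sit in the trough of the score distribution and exclude nearly all pig reads. Depth, defined as qualifying bases divided by 5 Mb, will guide any subsampling before assembly.

Because evidence for this filter is sparse, we will also assemble the unfiltered remainder and a size-matched random subset. Acceptance requires an untangled graph, the dam gene, and methylated plasmids unrelated to porcine repeats. Reporting any plasmid as absent will require a search of discarded reads and PCR.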